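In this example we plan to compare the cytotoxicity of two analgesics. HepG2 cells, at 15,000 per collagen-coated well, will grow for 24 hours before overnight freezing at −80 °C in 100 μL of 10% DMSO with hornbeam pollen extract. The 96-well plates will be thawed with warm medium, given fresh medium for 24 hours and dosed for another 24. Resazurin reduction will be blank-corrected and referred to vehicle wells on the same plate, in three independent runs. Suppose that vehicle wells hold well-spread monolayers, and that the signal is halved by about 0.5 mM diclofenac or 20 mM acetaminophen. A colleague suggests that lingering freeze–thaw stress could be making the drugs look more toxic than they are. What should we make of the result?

We can conclude that diclofenac is about forty times as potent as acetaminophen in this cytotoxicity assay, with half-maximal effects at roughly 0.5 and 20 mM.

For freeze–thaw stress to overturn that, the cells would have to remain badly compromised at dosing and be sensitised far more to one drug than the other. Most delayed death after thawing occurs within about a day, and our cells have that long in fresh medium before treatment. The well-spread vehicle monolayers indicate that they have recovered. Those wells also went through the same freeze on the same plate, so any general loss of cells or metabolic activity is divided out.

Normalisation would not remove a true change in drug sensitivity, but nothing here suggests a substantial one. Hundreds of micromolar diclofenac and tens of millimolar acetaminophen are the ordinary ranges for harming HepG2 cells in a day. Even a twofold shift for one drug alone would leave at least a twentyfold gap. We should report both values, with diclofenac clearly the more cytotoxic per mole.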